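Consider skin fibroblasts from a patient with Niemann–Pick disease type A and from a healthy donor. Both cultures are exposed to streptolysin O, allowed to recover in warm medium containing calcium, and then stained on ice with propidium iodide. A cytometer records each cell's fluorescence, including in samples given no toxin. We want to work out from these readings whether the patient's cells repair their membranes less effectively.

Most people would first gate between the peaks. However, fluorescence is roughly background plus a term proportional to remaining leak multiplied by staining time. Small leaks therefore shift cells rightward without crossing the valley.

Sealed cells should match background, so gate at the live no-toxin peak's 99th percentile and compare the percentages above it, allowing for each culture's baseline. Leak rises with wounding and falls with recovery, so use 50–300 ng/ml toxin and one to two minutes of repair.

Residual pores are inferred, and laboratories' findings differ, so test this reasoning by imaging attached cells.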